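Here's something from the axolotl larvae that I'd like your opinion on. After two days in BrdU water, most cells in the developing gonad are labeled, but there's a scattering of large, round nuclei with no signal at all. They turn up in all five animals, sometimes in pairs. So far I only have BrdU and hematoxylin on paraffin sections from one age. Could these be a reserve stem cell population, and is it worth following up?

They are most likely primordial germ cells or early gonia that did not enter S phase during those two days. Large, round nuclei are typical of amphibian germ cells, which can cycle slowly while the somatic gonad grows around them. That merits a modest follow-up, but it isn't yet evidence of a reserve, which would require showing that they persist, self-renew and later produce differentiating cells. Pairs could be sisters from an earlier division or simply neighbors.

They might also be germ cells already in meiotic prophase, if the larvae are old enough, or cycling cells in which BrdU was poorly incorporated or detected. I would sort this out in the following order.

1. Look at your existing slides at high power. Pale nuclei with prominent nucleoli suggest gonia, while threadlike chromosomes suggest meiosis. Check whether any similar nuclei are labeled, and use a lighter counterstain next time, since hematoxylin can hide weak signal.

2. Stain spare sections for Vasa or Dazl together with BrdU, using an antibody that works in axolotl or an in situ probe. This tells you whether the negatives are all the germ cells or a distinct subset, which would be much more interesting.

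3. Stain adjacent sections for PCNA and phospho-histone H3 after citrate retrieval. If the large nuclei often show replication foci or mitoses, they are cycling and the BrdU is missing them. SYCP3 would help confirm meiosis.

4. If they still look quiet, label new larvae for 2, 7 and 14 days, refreshing the bath daily, and count germ cells at two or three ages. Axolotl cell cycles can last several days, so two days is a short test. Steadily rising labeling means slow cycling, while a persistent negative subset suggests quiescence.

The first three steps need no new animals. I would invest in a long pulse-chase or a depletion and recovery experiment only if you find a nonmeiotic, germline-positive subset that stays unlabeled while other germ cells divide.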